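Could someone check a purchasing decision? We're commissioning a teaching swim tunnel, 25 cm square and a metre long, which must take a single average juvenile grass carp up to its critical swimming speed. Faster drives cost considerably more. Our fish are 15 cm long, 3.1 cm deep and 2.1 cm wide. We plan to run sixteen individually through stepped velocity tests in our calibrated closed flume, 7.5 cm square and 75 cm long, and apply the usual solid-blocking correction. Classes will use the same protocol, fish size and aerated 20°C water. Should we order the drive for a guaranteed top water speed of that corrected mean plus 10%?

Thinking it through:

Fish size, temperature and protocol all match, so the question is whether a speed measured in the small flume transfers to the large one. Treating the fish as an ellipse gives about 5.1 square centimetres in a section of 56, or 9% blockage, against under 1% in the teaching tunnel. The usual correction should add something like 5 to 10%. Sixteen fish ought to pin the mean within several percent, though that already uses some of the margin.

Where does the fish's effort go, though? The correction accounts for water accelerating around a rigid body. A fast-swimming 15 cm carp sweeps its tail through roughly 3 cm, leaving only about 2 cm on each side when perfectly centred. Its wake is confined, and any sideways drift brings it against a wall. Walls can offer slower water or some hydrodynamic help, which would make the purchase conservative, but a fish this size can hardly shelter in those thin layers.

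The last velocity steps matter most, because fish then switch to bursting and coasting. The small flume offers five body lengths with little room to manoeuvre, while the teaching tunnel offers nearly seven and ample width. A cramped fish may therefore quit earlier, and no blocking correction restores the steps it never completed. I think it more likely than not that critical speed will be higher in the large tunnel, and the gap could plausibly exceed 10%, although I cannot calculate it from these dimensions.

I would not order on that figure. I would first run these fish, with the same protocol, in a borrowed tunnel close to 25 cm square and a metre long, then add the margin to that mean.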